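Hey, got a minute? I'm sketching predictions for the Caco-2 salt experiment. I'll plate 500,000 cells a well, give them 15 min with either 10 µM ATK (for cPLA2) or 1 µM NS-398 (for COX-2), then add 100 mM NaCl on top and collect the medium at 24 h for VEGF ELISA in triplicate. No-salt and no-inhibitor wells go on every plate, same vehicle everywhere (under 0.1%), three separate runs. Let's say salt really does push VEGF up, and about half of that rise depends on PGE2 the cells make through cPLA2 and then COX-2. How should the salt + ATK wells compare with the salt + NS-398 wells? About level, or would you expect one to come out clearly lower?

The two enzymes act in series: cPLA2 releases arachidonate, and COX-2 converts it to the precursor of PGE2. Effective blockade of either step therefore removes the same portion of the VEGF response.

Off-target activity could separate the treatments. ATK also inhibits iPLA2 and reduces substrate for lipoxygenases, whereas NS-398 leaves those routes open. A clear gap would require them to control a substantial share of VEGF output, and nothing given suggests that. NS-398 is reasonably selective at 1 µM, with COX-independent effects generally needing much higher concentrations.

Unequal blockade is also possible, since ATK can bind serum albumin and be metabolised over 24 hours. However, 10 µM is a normal working concentration, and it is present when salt triggers arachidonate release. Some fading might leave the ATK wells slightly higher, which measuring PGE2 in the same medium would help to identify.

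The two should come out about level, each losing roughly half of the salt-induced rise. For illustration, if no-salt wells read 100 and salt alone reads 300, both inhibitor groups should land near 200.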